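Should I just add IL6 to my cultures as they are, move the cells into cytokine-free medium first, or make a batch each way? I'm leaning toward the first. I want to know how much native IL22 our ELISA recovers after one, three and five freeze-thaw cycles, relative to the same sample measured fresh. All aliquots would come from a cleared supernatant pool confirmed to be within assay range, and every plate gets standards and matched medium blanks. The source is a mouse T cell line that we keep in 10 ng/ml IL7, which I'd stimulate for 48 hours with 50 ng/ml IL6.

Your ELISA registers how much IL22 its antibodies can recognize in an aliquot, and you want the ratio of thawed to fresh signal to represent recovery after freezing. For that to hold, the aliquots must start out alike, the signal must be quantifiable, and readings from different plates must be comparable. The culture conditions matter only if they disturb one of those steps.

Leaving IL7 in the medium could change how much IL22 the cells make, alone or together with IL6. That would be a confound if you were attributing production to IL6, but here the cells are simply a source of native protein. Every aliquot comes from one pool, so whatever drove secretion is common to the fresh and frozen samples. IL6 might also induce too little IL22 in this line, but you are already confirming that the pool is within assay range. Clearing the supernatant removes cells that could otherwise burst on freezing and release more protein.

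At the plate, cross-reaction with IL7 or IL6 is unlikely in an IL22 immunoassay, and matched medium blanks would reveal background from the medium. Standards on every plate put readings from different days on a common scale. Residual IL7 is also an implausible stabilizer, since 10 ng/ml is negligible beside the other protein in a culture supernatant. Your recovery figures will describe IL22 in this medium, as they would with any of the three options.

Withdrawing IL7, by contrast, adds handling and risks reducing survival and yield if the line depends on it. Making both batches would double the work to answer a question about induction that you are not asking. Add the IL6 to your cultures as they are.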